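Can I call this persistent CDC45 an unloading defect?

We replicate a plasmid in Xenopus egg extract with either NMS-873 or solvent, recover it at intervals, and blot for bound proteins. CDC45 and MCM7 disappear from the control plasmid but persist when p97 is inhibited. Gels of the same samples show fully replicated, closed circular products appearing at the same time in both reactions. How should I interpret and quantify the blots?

Yes, this supports failed unloading, and you can quantify it in the standard way.

That interpretation becomes risky when asynchronous cells spend hours in a p97 inhibitor. All phases can slow together, hiding stalled forks behind an ordinary DNA histogram. In that setting, you would mark replicating cells with EdU beforehand and follow their DNA content. Your reaction is cell-free, and your gels show that the plasmids finish replicating on schedule. Unfinished replication therefore does not explain the persistent CDC45, and you need no extra test of progression.

Measure the bands within the linear range of detection and subtract local background. Divide each value by the amount of plasmid recovered, so that uneven pull-downs do not masquerade as retention. Express both series relative to the peak signal in the solvent reaction, and plot them against time beside the appearance of completed products. Include any slower-migrating ubiquitinated MCM7 when measuring that protein.

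Repeat with independent extract preparations, and report that p97 inhibition keeps these helicase components on DNA after replication is complete.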